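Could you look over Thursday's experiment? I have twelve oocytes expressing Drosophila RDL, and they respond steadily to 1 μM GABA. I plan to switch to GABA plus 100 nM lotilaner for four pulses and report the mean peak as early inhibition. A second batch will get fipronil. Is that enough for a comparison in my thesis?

Analyze the first drug pulse on its own, using oocytes never previously exposed. Allosteric antagonists can potentiate at first contact: expect lotilaner to give about 130% of control initially, then about 70%. Your mean would hide that reversal, whereas fipronil inhibits from the outset.

Give five 30-second control pulses a minute apart, then deliver drug and GABA together on that schedule. Report each pulse's peak and final current as percentages of the matching last-control values. The evidence for this overshoot is limited and its size varies, so plot every oocyte.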